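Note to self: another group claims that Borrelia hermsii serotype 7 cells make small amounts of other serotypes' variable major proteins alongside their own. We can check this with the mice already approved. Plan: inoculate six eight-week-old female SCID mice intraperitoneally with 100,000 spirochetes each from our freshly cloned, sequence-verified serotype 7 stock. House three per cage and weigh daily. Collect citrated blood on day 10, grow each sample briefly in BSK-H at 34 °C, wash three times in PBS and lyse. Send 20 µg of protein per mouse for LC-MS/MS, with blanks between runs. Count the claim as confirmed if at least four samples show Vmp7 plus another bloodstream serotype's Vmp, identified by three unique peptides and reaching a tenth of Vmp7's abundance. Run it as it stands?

Your blanks should reveal carryover, and three unique peptides should distinguish related Vmps, provided uniqueness is judged against the whole repertoire. Culture could encourage the tick-associated protein Vtp, but you require another bloodstream Vmp, so that wouldn't count.

The harder matter is that the claim concerns individual cells, while your lysate averages a population. A verified clone starts out nearly uniform, but B. hermsii switches spontaneously. Antibody only selects among the variants, so using SCID mice doesn't stop them arising. Could they reach your threshold? Taking typical values of one switch per 1,000 to 10,000 cells per generation, and assuming 30 to 40 generations, you would accumulate roughly 0.3 to 4% switched cells, spread across serotypes. That falls short of a tenth, but it assumes that all serotypes fare equally well. By day 10 your infection will probably have spent days at high density, where a variant that grows or persists better could gain ground, and culture adds another opportunity. Agreement among four mice wouldn't exclude this, because the same favoured switches can recur.

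So a positive could be serotype 7 cells making a second protein, or a mixture of cells each making one. A negative wouldn't settle much either, since the small amounts claimed could lie well below a tenth of Vmp7. Lowering the threshold would take you straight into the range expected from ordinary switching.

I'm confident you shouldn't run it as it stands. Make the deciding measurement two-colour immunofluorescence on spirochetes fixed straight from blood, using antibodies to Vmp7 and the other claimed Vmps, with specificity and sensitivity established on pure and deliberately mixed serotypes before you inoculate. Sample early, around day 3, while switched cells should still be scarce. A second Vmp on a substantial share of Vmp7-positive cells would support the claim, whereas rare double-positive cells could simply be midway through a switch.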